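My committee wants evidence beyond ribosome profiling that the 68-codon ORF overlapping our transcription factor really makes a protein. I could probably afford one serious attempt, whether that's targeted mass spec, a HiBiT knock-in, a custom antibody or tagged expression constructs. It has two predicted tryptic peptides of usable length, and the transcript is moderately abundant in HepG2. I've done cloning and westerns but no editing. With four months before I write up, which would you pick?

I'd pick the HiBiT knock-in. It tests for protein made from the endogenous locus, is very sensitive, and works in an edited pool, so you can skip cloning HepG2 cells.

First check what the 33-nucleotide insertion does to the transcription factor's frame. Tag an end outside the overlap if there is one, preferably the C terminus. Otherwise, choose codons that add no stop in that frame and check the factor by western.

- Spend the first three weeks ordering reagents and testing a tagged plasmid, which confirms that the fusion is detectable and gives you a size standard. Build it with and without the native sequence back to the transcript's 5′ end, since a nested start can sometimes be scanned past with only its Kozak context. A blank from the ORF alone shouldn't stop the knock-in. Get Cas9 protein, two synthetic guides cutting within about 10 bases of the insertion, and single-stranded donors with 40 to 60 base arms that disrupt the guide site.
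- In month two, electroporate about 200,000 cells with roughly 50 pmol Cas9, 60 pmol guide and 100 pmol donor, ideally alongside someone who edits routinely. Read lytic luminescence after about a week and confirm insertion by amplicon sequencing.
- In month three, run the controls. Compare with unedited and donor-only cells, knock down the transcript, and if possible mutate the small ORF's start silently in the other frame.
- Run a HiBiT blot using a Tricine gel and 0.2 µm membrane. A band near 9 kDa is your key figure, because luminescence alone could come from a larger product.

That leaves a month spare. If editing worked but the signal is weak, try 10 µM MG132 for four hours to reveal an unstable protein.

Targeted mass spec with heavy standards is better if the tag would disrupt an essential part of the factor, or your committee insists on untagged protein. With only two peptides, though, a negative would tell you little. A custom antibody could consume all four months, and expression constructs only show that the protein can be made. Get your committee to agree on the evidence before you order.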